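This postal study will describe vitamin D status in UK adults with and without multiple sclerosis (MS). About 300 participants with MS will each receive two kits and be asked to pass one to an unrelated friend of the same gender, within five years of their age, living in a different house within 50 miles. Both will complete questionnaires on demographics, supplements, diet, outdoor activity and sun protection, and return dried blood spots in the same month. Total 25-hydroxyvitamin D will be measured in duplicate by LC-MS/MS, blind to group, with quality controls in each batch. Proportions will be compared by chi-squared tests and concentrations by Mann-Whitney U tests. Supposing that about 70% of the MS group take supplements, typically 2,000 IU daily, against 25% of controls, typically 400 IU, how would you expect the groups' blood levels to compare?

A misleading result despite good laboratory controls would have to arise before the assay, most obviously when patients choose their friends. Some may ignore the matching instructions, but the questionnaires will reveal this. Age and sex also typically shift adult 25-hydroxyvitamin D by only a few nmol/L, so even substantial mismatching would be small beside the supplement effect.

Average supplemental intake is roughly 1,400 IU daily in the MS group and 100 IU in controls. At a rough 1.5 to 2 nmol/L per 100 IU, that gap predicts a difference of about 20 to 25 nmol/L.

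Reduced sun exposure through disability or heat sensitivity works in the opposite direction. To erase the gap, however, it would have to cost the whole MS group something like the full UK summer-to-winter swing. That is unlikely in a community sample, and pairing by month and locality limits seasonal and geographical differences.

The MS group should therefore have clearly higher levels, with a median of roughly 70 nmol/L against 45 to 50 in controls, depending on season, and fewer deficient participants. Among those taking no supplements, levels should be similar or slightly lower with MS. The overall difference would reflect current supplementation and would not indicate vitamin D status before disease onset.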